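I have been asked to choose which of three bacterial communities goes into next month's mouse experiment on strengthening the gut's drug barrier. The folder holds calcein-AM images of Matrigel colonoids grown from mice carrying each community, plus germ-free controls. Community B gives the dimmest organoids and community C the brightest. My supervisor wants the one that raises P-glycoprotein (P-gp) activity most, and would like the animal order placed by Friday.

Calcein-AM becomes fluorescent only when esterases cleave it, so brightness reflects a race between cleavage and pumping. Colonization can strongly induce carboxylesterases along with P-gp. Community C could therefore have the best pump and still be brightest. These colonoids also normally pump into a closed lumen, keeping exported dye in the picture. I can report brightness, but I cannot rank efflux or even say which way it changed.

Before ordering, I need a transport measurement. I will grow each mouse's cells on separate inserts, confirm barrier integrity and apical P-gp, and measure rhodamine 123 transport both ways, with and without tariquidar. That dye needs no activation. Permeability is the linear transport rate divided by area and starting donor concentration. The efflux ratio is basolateral-to-apical permeability over the reverse, and I will choose the community with the most tariquidar-sensitive efflux.

Esterase induction is unproven in these cultures, so I will also compare lysate hydrolysis rates per unit protein. I will tell my supervisor today that the choice has to wait.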